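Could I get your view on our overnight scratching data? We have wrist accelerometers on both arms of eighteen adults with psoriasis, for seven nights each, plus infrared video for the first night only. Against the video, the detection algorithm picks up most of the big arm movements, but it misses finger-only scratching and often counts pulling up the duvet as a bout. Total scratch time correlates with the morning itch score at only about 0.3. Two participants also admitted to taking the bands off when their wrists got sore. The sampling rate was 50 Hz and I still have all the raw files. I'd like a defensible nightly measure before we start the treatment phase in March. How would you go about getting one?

I'd use minutes of scratching per hour of valid sleep recording, retrain the detector on your video nights, and validate it against video. A correlation of 0.3 with morning itch is unsurprising, because recalled itch and sleeping behaviour differ, so don't tune the algorithm to improve it.

Start by annotating the video for arm scratching, finger scratching, duvet pulling, other movement and hidden hands. Check synchronisation, exclude unobservable periods and have a second person independently score about a fifth. Fix a bout definition, such as at least two seconds of scratching, merging gaps under three seconds.

Your 50 Hz files are adequate. Remove gravity, cut them into overlapping three-second windows and train a random forest on amplitude, dominant frequency and autocorrelation. Scratching is rhythmic whereas duvet pulling usually isn't, so those false positives should fall. Count simultaneous scratching with both hands once. Test by leaving out one participant at a time, reporting precision, sensitivity and Bland-Altman agreement for nightly totals.

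Finger-only scratching may barely register at the wrist, so measure its share on video. If it's small, define the outcome as wrist-detectable scratching. If it's large, pilot a ring sensor or contact microphone now. Should agreement remain poor, fall back on scored video at baseline and key treatment visits.

Treat band removal as missing data, since zeros would look like improvement. Identify it from prolonged stillness, temperature if recorded, and the participants' accounts. I'd require four valid hours per night and average at least four nights per week, checking your seven-night data to see whether that gives a stable mean. Have the sore wrists examined and try softer straps away from plaques, as friction can provoke psoriasis.

Before March, freeze the algorithm and analysis plan, keeping itch as a separate outcome. Add a video night during treatment too, because a shift from arm to finger scratching could exaggerate the benefit.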